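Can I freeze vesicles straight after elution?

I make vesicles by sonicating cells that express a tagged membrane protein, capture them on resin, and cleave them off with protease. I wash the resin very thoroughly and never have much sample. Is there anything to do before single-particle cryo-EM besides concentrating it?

Run it over a size-exclusion column first, such as Superose 6 Increase in elution buffer. Pool the void peak, concentrate it and freeze immediately. Even well-washed preparations can image poorly, probably because leftover proteins, protease and fragments add background. Those enter the beads while vesicles run ahead, which can greatly improve contrast and distribution. A spin filter simply concentrates everything above its cutoff. Support for this is qualitative and narrow, so compare grids from before and after at matched vesicle concentration and ice thickness. Drop the column only if the direct eluate performs equally well.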